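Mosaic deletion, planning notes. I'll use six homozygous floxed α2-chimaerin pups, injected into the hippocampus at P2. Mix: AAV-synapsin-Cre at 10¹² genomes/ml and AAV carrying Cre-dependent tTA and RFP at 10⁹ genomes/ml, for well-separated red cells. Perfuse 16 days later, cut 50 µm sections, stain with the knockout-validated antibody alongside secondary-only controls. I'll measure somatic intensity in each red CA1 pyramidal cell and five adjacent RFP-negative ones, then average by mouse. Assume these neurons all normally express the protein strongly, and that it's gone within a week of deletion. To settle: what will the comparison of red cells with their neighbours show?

Antibody intensity reports how much α2-chimaerin remains in a soma, which depends on whether that neuron received Cre. Red fluorescence reports something narrower: that the neuron received both Cre and the dilute reporter virus. The comparison works only if RFP-negative neighbours have escaped Cre.

The doses make that unlikely. At 10¹² genomes/ml, an injection of roughly half a microlitre delivers about 5 × 10⁸ Cre genomes to a region containing perhaps a few hundred thousand neurons. Even allowing for inefficient uptake, most pyramidal cells near the injection should be transduced, and little Cre is needed to recombine both alleles. The thousandfold lower reporter dose makes the colour sparse while leaving deletion widespread. Red cells will also tend to lie where viral exposure was highest, so their immediate neighbours are especially likely to contain Cre. A useful contrast would require most of those five neighbours to be spared, whereas probably only an occasional one will be.

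Residual protein could also hide a difference, but sixteen days allows about nine for expression and recombination, followed by the stated week for clearance. That should be enough.

If deletion failed altogether, red cells and neighbours would again match, but both would be bright. A ratio near one therefore cannot distinguish widespread deletion from none. Secondary-only sections help establish background, but they supply no reference for normal expression.

The likely result is little or no difference, with both red cells and their neighbours staining near knockout background, apart from occasional bright, untransduced cells. Deletion can be confirmed by staining for Cre and comparing with uninjected floxed CA1 processed alongside. To obtain knockout cells among normal neighbours, Cre itself must be sparse: titrate the Cre virus down, starting around a thousandfold, keep the Cre-dependent reporter at high titre, and verify that neighbours retain the protein.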